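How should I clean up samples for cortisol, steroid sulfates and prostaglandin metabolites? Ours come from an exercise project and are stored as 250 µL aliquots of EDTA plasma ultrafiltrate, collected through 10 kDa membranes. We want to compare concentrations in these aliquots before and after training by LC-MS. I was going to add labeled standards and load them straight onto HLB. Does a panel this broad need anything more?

Your plan is fine. Extra preparation matters with whole plasma, where protein has to be precipitated to protect the column and can take bound analytes into the pellet. In that setting, a short proteinase K digestion beforehand can improve recovery. Your samples have passed through a 10 kDa membrane, which holds back albumin and the hormone-binding globulins. You therefore need neither digestion nor precipitation.

1. Thaw the aliquots, add your labeled standards, and mix for 5 minutes at 4 °C. Keep the volume of organic solvent in the spike small.
2. Condition about 10 mg of HLB with methanol and equilibrate it with water.
3. Load each sample slowly. It is already aqueous, so it needs no dilution to reduce solvent strength.
4. Wash with 500 µL of water, followed by 500 µL of 5% acetonitrile.
5. Elute with 500 µL of acetonitrile.
6. Dry under nitrogen and reconstitute in a small volume of solvent compatible with your starting gradient.
7. Inject alongside extracted calibrators and a blank, keeping each participant's samples in the same batch.

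Stay with HLB for this mixture. Strong anion exchangers can hold on to the sulfates, while MTBE leaves conjugates and most of the prostaglandin metabolites behind.

Before using the real aliquots, spike pooled ultrafiltrate at three levels, either before or after extraction. Subtract the unspiked signal, then calculate percent recovery as 100 × (area spiked before)/(area spiked after). Use raw areas, since a labeled standard lost along with its analyte leaves the ratio unchanged.

Report your results as ultrafiltrate concentrations, which reflect the unbound fraction. For strongly bound steroids these are far below plasma totals, so use the pool to confirm that your instrument is sensitive enough.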